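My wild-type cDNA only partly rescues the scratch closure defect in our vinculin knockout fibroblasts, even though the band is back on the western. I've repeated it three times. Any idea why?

My best bet is uneven expression, since a normal band can hide a mix of negative and overexpressing cells. Stain for vinculin and paxillin alongside the parental line, with DAPI so that you can count the fraction expressing. Even a uniform co-expressed GFP marker doesn't guarantee that every cell has vinculin.

- If expression is patchy or excessive, sort for near-endogenous levels or use low-MOI lentivirus with selection, then restain. Too much vinculin also alters migration.
- If it is even but misses focal adhesions, sequence the construct, check the isoform, and move or remove any tag.
- If both look right, suspect a clonal or off-target difference, and rescue an independent knockout clone or fresh pool.

Next time, include empty-vector controls, match confluence and limit proliferation with mitomycin C (typically 10 µg/ml for two hours), as growth differences affect closure. If it stays ambiguous, track individual expressing cells.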